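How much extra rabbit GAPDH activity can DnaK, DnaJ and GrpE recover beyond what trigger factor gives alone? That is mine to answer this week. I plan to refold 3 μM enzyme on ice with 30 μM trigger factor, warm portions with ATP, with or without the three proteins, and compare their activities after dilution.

My baseline needs care. Trigger factor holds largely folded monomers back from assembly, so activity starts late, and later with more chaperone. Initial rates could make an earlier start look like extra yield, though I can't assume the DnaK system alters that delay. I'll record until both curves straighten, then divide each steepest linear slope by that of equally concentrated native GAPDH. I'll also spike chaperone into half of a lagging, low-chaperone sample and into native enzyme. If final slopes drop, I'll match carryover before subtracting the baseline yield.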